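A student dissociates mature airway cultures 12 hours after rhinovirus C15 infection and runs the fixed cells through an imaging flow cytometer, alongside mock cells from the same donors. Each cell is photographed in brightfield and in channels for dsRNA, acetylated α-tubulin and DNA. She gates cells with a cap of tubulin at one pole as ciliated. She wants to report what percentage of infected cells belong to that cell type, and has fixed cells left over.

**1. Why might her percentage be too low?**

Her gate depends on something the virus changes. By 12 hours, acetylated tubulin can spread from the apex through the cell, so an infected ciliated cell falls outside the gate. The lineage transcription factor FOXJ1 remains roughly stable at that time.

**2. How should she measure it?**

She should stain the remaining cells with FOXJ1 added, setting its gate from capped and uncapped mock cells. Among single dsRNA-positive cells, all those with nuclear FOXJ1 are ciliated. Unmistakably tufted FOXJ1-negative cells are included but flagged. She divides this total by all scorable infected cells for each donor, and compares it with the cap-only result. Tubulin distribution is reported as a separate feature.

**3. How can she tell whether this applies to her samples?**

She must check, because evidence is limited and laboratories have obtained mixed results. Immaturity or dissociation could also leave FOXJ1-positive cells uncapped. Finding that state more often in infected cells than in dsRNA-negative and identically handled mock cells favors viral damage. Numerous flagged infected cells would suggest that FOXJ1 is unstable in her system.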